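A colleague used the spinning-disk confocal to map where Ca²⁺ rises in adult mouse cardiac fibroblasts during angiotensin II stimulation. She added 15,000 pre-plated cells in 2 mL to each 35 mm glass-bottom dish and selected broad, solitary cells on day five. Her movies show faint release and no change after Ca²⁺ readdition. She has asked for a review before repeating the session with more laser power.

The dishes need attention before the optics do. Her seeding gives fewer than 20 cells/mm². At such densities, these fibroblasts drift toward a myofibroblast state with weak release and little or no entry. Brighter illumination cannot recover an absent response.

Even single-cell confocal work calls for a neighborhood above about 300 cells/mm². She should place 10,000 pre-plated cells in 10 µL on the dry glass window, limiting the footprint to about 6 mm. After one to two hours of humidified incubation, with the drop still wet, she can gently add 2 mL of medium. Serum should give way to 0.01% bovine serum albumin for at least the final 24 hours.

She should then image interior cells, keeping measurement regions clear of shared borders, and confirm release with 100 nM angiotensin II in Ca²⁺-free solution, followed by entry with 2 mM Ca²⁺. Nuclear counts and α-smooth muscle actin staining of a companion dish will check the culture. Because the target is only lightly supported, persistent failure warrants a density series.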